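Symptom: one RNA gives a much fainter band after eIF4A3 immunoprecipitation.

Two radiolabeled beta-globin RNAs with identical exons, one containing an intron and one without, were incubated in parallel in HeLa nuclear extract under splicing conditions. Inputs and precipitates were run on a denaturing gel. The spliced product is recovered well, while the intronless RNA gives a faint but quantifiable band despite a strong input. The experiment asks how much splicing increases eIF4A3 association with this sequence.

Intronless references cause trouble when they stand for zero binding in a survey of cellular RNAs. In cells, eIF4A3 and Casc3 can bind them weakly, so background must come from the same RNA in a control immunoprecipitation. The extent varies among labs and needs checking for each proposed negative.

Here, matched substrates are being compared in vitro to measure what splicing adds. Any binding to the intronless RNA properly belongs in the baseline. It is the right control, and its faint band is expected.

Proceed with the usual calculation:

1. Quantify the bands within the imager's linear range, subtracting local gel background.
2. Divide the precipitated spliced product by the spliced product in the input lane, correcting for the fraction loaded. Leave out precursor and intermediates.
3. Calculate recovery of the intronless RNA from its own input in the same way.
4. Divide spliced recovery by intronless recovery, and summarize the log ratios from independent reactions.

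Report the result as the fold increase in eIF4A3 association due to splicing. The assay needs no repair.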